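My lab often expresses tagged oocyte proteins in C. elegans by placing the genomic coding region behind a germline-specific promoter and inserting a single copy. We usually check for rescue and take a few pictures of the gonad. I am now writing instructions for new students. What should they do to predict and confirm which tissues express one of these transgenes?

Have them predict from the entire construct. Native introns may carry GATA-factor sites that add intestinal expression, even with a germline promoter and an oocyte protein. Neither rescue nor gonad pictures would reveal this. Students should search both intron strands for candidate sites, then image whole worms, since how often this happens is unknown. They should include long exposures and subtract the average gut intensity of untagged, same-age worms photographed identically. Leftover signal is probably real if it exceeds control scatter, appears only in the tag's channel and repeats across independent insertions.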